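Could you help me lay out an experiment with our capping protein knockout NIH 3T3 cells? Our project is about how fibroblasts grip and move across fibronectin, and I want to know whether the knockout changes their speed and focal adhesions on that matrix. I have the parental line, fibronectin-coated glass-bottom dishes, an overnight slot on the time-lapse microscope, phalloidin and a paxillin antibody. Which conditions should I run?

Run knockout and parental cells on fibronectin alone. These knockouts need a second surface when the question is whether losing capping protein induces filopodia, because fibronectin hides the filopodia they readily make on bare glass or poly-L-lysine. You are asking about adhesion and movement on fibronectin, so their response to that matrix is the very thing you want to measure.

1. Confirm by western blot that the knockout stock lacks capping protein, and use both lines at similar passage numbers.

2. Use dishes coated in one batch. If you prepare more, apply fibronectin at 20 µg/mL for one hour and rinse. Set aside dishes of each line for filming and for staining.

3. Seed sparsely enough that cells seldom touch. Give both lines the same medium, serum and time to spread.

4. Film several fields per dish overnight at 37 °C, with humidity and pH controlled. A phase-contrast frame every ten minutes is suitable. Record both lines in the same session.

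5. Track single cells, using rules fixed beforehand to exclude those that divide or collide. Calculate speed as path length divided by elapsed time.

6. Fix the companion dishes at a common time after seeding, permeabilize, and stain with the paxillin antibody and phalloidin. Keep the imaging settings identical.

7. With the files coded, measure cell area and the number and size of adhesions. Expect the knockouts to have more and larger adhesions, along with abundant stress fibers. That is their real phenotype on this matrix.

8. Repeat on at least three separate days, and compare the lines using each day's means as the replicates.

Go ahead with the dishes you have, and report the results as the effect of capping protein loss on adhesion and migration on fibronectin.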